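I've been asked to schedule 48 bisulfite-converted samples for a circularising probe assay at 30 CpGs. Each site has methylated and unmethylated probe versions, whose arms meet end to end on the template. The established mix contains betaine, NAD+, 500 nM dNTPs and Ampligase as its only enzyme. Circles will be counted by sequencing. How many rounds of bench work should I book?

That nucleotide level makes me pause, because feeding a synthesis more heavily can favour unwanted products. In Stoffel/Ampligase capture across long gaps, 500 nM can leave very few inserts, perhaps through arm displacement or extension of misbound probes. Not every lab finds this. For that assay I would book a round to check, starting at 5–50 nM for 16 hours at 50 °C and scoring inserts and coverage.

But the trouble requires a polymerase filling a gap. My probes leave only a nick, and nothing in the mix can extend them. Ampligase runs on NAD+ and doesn't consume dNTPs.

I'll therefore book one round with the established mix. All 48 samples can share a plate with the usual methylated, unmethylated and no-template controls, followed by indexing and sequencing.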